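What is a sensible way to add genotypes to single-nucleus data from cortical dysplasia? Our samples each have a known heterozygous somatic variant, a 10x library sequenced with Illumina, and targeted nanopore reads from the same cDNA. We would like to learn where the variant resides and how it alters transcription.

A quick barcode match and consensus can label too many nuclei mutant and implicate unaffected cell types. Save those permissive calls, then genotype again using only UMIs that Illumina also detected for the target gene in the same nucleus. This strict set has separate support for each molecule, so let it determine where the variant resides. Reserve the larger permissive set for testing expression within the types it identifies. Laboratories have not agreed that microglia are variant-free, so consult DNA before rejecting mutant microglia that pass the strict filter.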